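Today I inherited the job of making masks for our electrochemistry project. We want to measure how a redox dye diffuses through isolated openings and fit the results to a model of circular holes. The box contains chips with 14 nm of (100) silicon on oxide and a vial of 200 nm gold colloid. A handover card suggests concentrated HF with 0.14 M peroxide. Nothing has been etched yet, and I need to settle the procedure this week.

These openings form where gold catalyzes peroxide reduction and HF dissolves the silicon that gets oxidized. Each hole therefore records its particle's path. My particles will meet oxide almost immediately, and with 0.14 M oxidant available they will probably continue sideways. That would give me hairline slits, possibly micrometers long, and invalidate the circular model. The large HF excess that reassures people working on thick silicon won't protect me.

So my main change is to use 20 mM peroxide with 19 M HF, made fresh from water, 49% HF and 30% H2O2 in volume proportions of 160:320:1. I'll mask any bare backside oxide and give one chip a minute under 10–20 µL. Even a little on my skin could be lethal, so full HF precautions apply.

This concentration has only qualitative backing. I'll scan several micrometers at a time by SEM, halving the peroxide alone if I see slits. Circular oxide undercuts will tell me the holes are round, and TEM will show whether they are the expected 4–5 nm.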